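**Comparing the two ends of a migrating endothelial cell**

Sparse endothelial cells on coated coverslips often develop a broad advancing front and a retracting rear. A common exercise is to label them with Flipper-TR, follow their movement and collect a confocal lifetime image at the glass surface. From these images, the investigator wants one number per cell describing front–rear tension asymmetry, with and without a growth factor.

Compare regions that contain equal shares of cell edge. Identify the two ends by their motion, then draw a region 10 µm deep inward from each, matching width and shape as closely as possible. Calculate:

Asymmetry = mean front lifetime − mean rear lifetime

Matching matters because cells on glass have a high-lifetime border about 1–2 µm wide, whether the edge advances, withdraws or is arrested. It apparently arises where the optical section catches unadhered membrane, which reads some 0.25 ns higher than adhered membrane. The cell centre lacks this border, so using it as the reference adds a false contribution to a true gradient of only about 0.2 ns. The rear shares the border, allowing it to cancel.

Cancellation is approximate, particularly with thin lamellipodia, and the depth is a rule of thumb. Check it by plotting lifetime against distance from each edge. Protrusion gives a nearly linear fall over 10 µm or more, whereas the rear should settle within a few micrometres. Expect little asymmetry from weakly polarized cells.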